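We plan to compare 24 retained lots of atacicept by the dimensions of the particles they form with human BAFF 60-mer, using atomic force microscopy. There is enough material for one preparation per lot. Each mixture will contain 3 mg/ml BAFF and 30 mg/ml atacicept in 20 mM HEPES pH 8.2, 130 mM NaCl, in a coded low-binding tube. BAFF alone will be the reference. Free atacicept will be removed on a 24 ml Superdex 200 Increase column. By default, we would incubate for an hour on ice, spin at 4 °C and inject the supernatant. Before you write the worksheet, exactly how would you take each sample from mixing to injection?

AFM will measure whatever survives the spin, passes through the column and sticks to the surface. Similar particles across lots could mean similar complexes, or that we removed everything that differed and imaged the soluble remainder.

We have a particle with sixty receptor sites meeting an Fc fusion with two binding arms, which is the arrangement for a precipitin lattice. Taking about 17 kDa per BAFF subunit and 73 kDa for atacicept, we have roughly 180 µM sites against 820 µM arms. That four- to fivefold excess favors coating over bridging, but it is modest for such a multivalent particle, and it holds only after mixing. If we drip atacicept into BAFF, we pass through equivalence. Bridges formed then may rearrange slowly, especially on ice, and the spin would remove the resulting clusters. Our BAFF reference cannot reveal this, because it has nothing to bridge it.

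Other concerns weigh less. The pH of 8.2 favors the 60-mer, adsorption to the tube is negligible at these concentrations, and the column should separate megadalton particles from free atacicept. It will not sort single particles from small clusters near the void, so we collect that whole peak. Skipping the spin would merely move any precipitate onto the column filter.

We would therefore bring both solutions to room temperature, add BAFF into the full amount of atacicept with immediate gentle mixing, and incubate for an hour at room temperature, staggering samples to match the column runs. Warmth should help bridges exchange, although how much is a guess. We would then inspect for cloudiness, spin for five minutes at about 15,000 g at the same temperature, and inject immediately, treating the reference identically.

Selective loss remains a credible risk, and we have no repeats. So we keep every pellet and compare BAFF in tiny pre-spin and post-spin aliquots on a gel, completing this for the first sample before mixing the other 23. If much of the BAFF has pelleted, we stop and revise the mixture.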